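## Low flights can give less precise lengths

When measuring animals from a drone, it is tempting to fly low and put more pixels on the body. Yet for straight, stationary dolphins, photographed with a 25 mm lens on a Micro Four Thirds camera and scaled by laser altimeter, total lengths are more precise from 40–50 m than from 16 m. Errors scatter by roughly 2–3% at the low height and roughly 1% higher up. The gain ranges from modest to several-fold, depending on the set-up and who measures the images.

Climbing costs little or nothing in average accuracy for these animals. Some set-ups are about equally accurate throughout this range, while others underestimate length by a few percent at 16 m and lose that bias higher up.

Keep this in mind whenever you convert pixels to length using a measured flight height, especially if you chose that height for image detail.

## Why height matters

Calculated length is proportional to measured height, so a percentage error in height becomes the same percentage error in length. A given height error therefore matters about three times as much at 16 m as at 50 m.

Inaccurate height readings are a likely explanation for the extra scatter in low flights. Differences in how images are marked and processed are another possibility.

## Fly at 40–50 m for straight animals

With this camera and lens, photograph straight, stationary dolphins from 40–50 m rather than 16 m. Calibrate the lens, and correct for tilt if the altimeter is fixed to the airframe. Smoothing the height log is a workable way to handle spurious readings, though it may understate uncertainty.

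## Surfacing animals and other set-ups

The benefit is inconsistent for surfacing dolphins measured from blowhole to dorsal fin. Climbing from 16 to 50 m improves precision with some set-ups and worsens it with others, and it can leave fewer usable images. For wild animals, open water, other species or other equipment, assume neither that the gain carries over nor that flying low is safe.

In these cases, photograph a target of known length, matching the span you need, on about ten separate hovers each at 16, 30 and 45 m. If your animals will be surfacing, use the target only to check bias, and judge scatter from repeated passes over identifiable animals at each height. Take the height with the least scatter and acceptable bias.

For straight, stationary dolphins with the equipment described, fly at about 45 m. For anything else, compare heights before the survey and choose by repeatability and bias, even if the lower images look better.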